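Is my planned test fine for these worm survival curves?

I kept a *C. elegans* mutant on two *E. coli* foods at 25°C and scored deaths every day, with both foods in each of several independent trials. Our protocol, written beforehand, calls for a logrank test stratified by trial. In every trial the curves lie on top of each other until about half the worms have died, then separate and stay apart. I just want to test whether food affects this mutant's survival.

Yes, follow your protocol. Logrank tends to miss diet effects that are concentrated in early adulthood, with curves that later meet or cross. That pattern calls for a prespecified Wilcoxon test. Your curves coincide early and separate late, so emphasizing the first deaths would only cost you power.

In R, use `survdiff(Surv(day, dead) ~ food + strata(trial), data = mutant)`, whose default is logrank. To convey how large the effect is, add the difference in Kaplan-Meier means, its confidence interval and the ages at 75% mortality.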